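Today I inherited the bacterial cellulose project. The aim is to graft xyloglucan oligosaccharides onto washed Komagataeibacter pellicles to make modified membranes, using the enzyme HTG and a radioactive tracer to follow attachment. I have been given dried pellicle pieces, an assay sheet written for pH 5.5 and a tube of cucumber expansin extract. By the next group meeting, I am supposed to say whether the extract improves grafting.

My first instinct is to follow the sheet and add extract to half the tubes. But 5.5 is HTG's optimum, where help from the bacterial expansin EXLX1 all but disappears. A negative result there would tell me little about other conditions.

Could I just switch to 4.5, where EXLX1 helps most? That knowledge is narrow, and I have a different expansin, so I need a scan. I will use 4.5, 5.5, 6.0 and 6.8, each with three extract tubes, three matched-buffer tubes and inactivated-HTG blanks.

The extract brings its own buffer, so I must read the pH in larger mock mixes. I also need a day-long pilot to find conditions that are linear throughout. After stopping with formic acid, I will remove adsorbed tracer with cold and then hot alkali, wearing a face shield, before rinsing and counting.

My slide will show added product per hour alongside fold stimulation, because small denominators mislead. Before crediting expansin, I want dose dependence, persistence in excess albumin, no product from extract alone and no boost with a soluble donor.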